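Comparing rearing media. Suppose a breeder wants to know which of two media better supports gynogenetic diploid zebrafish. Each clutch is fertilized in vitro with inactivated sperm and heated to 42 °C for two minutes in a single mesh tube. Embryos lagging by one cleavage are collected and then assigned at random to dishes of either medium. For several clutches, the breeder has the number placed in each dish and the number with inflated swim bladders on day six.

Compare the media within each clutch, subtracting one inflation fraction from the other, and report the mean difference with a confidence interval across clutches. Shock timing can distort such comparisons when groups were heated at different stages, since embryos between pronuclear fusion and first prophase tolerate heat better than those slightly younger or older. Here, siblings shared one tube and one shock before being randomized. The stage heated therefore cannot systematically favor either medium, and the ordinary paired analysis answers the question without any staging series.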